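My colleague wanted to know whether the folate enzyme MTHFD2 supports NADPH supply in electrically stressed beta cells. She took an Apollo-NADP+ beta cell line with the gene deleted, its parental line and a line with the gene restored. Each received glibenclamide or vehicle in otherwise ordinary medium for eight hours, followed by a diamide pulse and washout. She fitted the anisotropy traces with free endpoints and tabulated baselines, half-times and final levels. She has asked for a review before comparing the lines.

The usual approach is to block the pathway throughout the stress, and its flaw appears when the blocker is methotrexate. Over many hours that drug can also inhibit NAD kinase, possibly preventing the growth of the NADP+ pool that makes a folate deficit visible. Methotrexate is therefore best confined to the final hour of an eight-hour stress.

These cells never received methotrexate. The block is a gene deletion, so there is no antifolate drug acting on NAD kinase and no addition to reschedule. She should go ahead with the comparison as designed.

For each culture, she should use final anisotropy minus baseline and the time to half of its own recovery as separate outcomes. She should test whether the effect of deletion differs between stressed and unstressed cultures, and whether restoring the gene reverses it. Her free endpoints are appropriate because they distinguish incomplete recovery from slow recovery. The routine checks still apply: diamide drops should be comparable, and absolute baselines should be reported, since cells can adapt to any permanent deletion.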